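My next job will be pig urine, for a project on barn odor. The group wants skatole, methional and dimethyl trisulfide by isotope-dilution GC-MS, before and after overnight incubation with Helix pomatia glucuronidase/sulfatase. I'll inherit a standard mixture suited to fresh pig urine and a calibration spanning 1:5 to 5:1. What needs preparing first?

I need treated levels first. Structure suggests the sulfur compounds won't change, but in human urine this treatment typically raises them tenfold or somewhat more, without any obvious conjugation site. That is reason to check in pigs, though I can't borrow the factor.

I'll quantify one urine fresh and treated, with enzyme-free incubated urine and an enzyme blank to reveal anything needing correction. Out-of-range ratios get a revised spike and a rerun. Then I'll start the treated series with each spike equal to measured treated concentration × urine volume.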